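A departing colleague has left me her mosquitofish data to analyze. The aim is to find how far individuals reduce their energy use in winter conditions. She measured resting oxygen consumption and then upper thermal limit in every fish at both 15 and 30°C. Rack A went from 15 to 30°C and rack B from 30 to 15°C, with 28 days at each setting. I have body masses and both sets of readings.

Rack B's cold readings came just 28 days after warm housing and heat trials. That history may still depress metabolism, exaggerating the winter saving. Cold history probably won't distort rack A in return, so pooling would leave half the bias.

I only know of this in killifish, so I'll check by contrasting racks at each temperature, using logged, mass-corrected rates and confidence intervals. If B is lower only at 15°C, I'll take the mean effect from first-round readings and compare individuals' log2(warm/cold) within racks. Next time, I'll start them all cold.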